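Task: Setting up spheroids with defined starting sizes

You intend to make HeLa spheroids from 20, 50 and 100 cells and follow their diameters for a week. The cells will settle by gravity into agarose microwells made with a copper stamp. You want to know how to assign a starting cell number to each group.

What can go wrong: The dose can overstate the starting number by up to about twofold. Roughly a tenth to a half of the cells can catch on the sides of these wells, probably where removing the stamp has damaged the gel. Most of those have not reached the bottom three days later, and images focused on the spheroid miss them.

How to check: Count test dispenses for each dose and seed about five spare wells. Around two hours later, and once more the next day, focus all the way down from the rim and count cells lying apart from the aggregate. Until then, label groups by cells seeded and regard those values as maxima.

What to do: If virtually all cells have collected, keep the wells and the delivered count. If some are stranded, deduct your measured number and give both seeded and starting counts, with the observation time. Polishing or coating the stamp is no guarantee of a cure. For large losses that persist, try air-formed agarose wells and repeat the inspection.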